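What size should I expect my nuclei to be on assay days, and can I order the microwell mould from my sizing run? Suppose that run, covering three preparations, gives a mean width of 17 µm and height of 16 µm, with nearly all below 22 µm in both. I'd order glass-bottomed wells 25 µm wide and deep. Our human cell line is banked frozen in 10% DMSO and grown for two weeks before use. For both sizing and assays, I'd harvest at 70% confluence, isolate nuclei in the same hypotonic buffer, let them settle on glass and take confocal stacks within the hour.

The 17 µm width and 16 µm height will carry over if the nuclei on assay days have the same history as those measured, so I am looking for places where the two histories part. Buffer is the strongest candidate, since isolated nuclei swell or shrink with ionic conditions. A size taken in intact cells could mislead badly, but both sets here are isolated in the same hypotonic buffer. Whatever swelling it causes is already in the measurement, and both are imaged within the hour.

Freezing and DMSO could disturb size in freshly thawed cells. Two weeks of growth allows recovery and dilutes the cryoprotectant away, so I see no reason for the banking to matter. Cell cycle distribution affects nuclear size too, but harvesting at 70% confluence on both occasions should keep it similar, and three preparations have already sampled some ordinary variation in culture and handling.

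Then there is the surface. Nuclei can flatten on a support, yet they rest on glass in both cases, and a height so close to the width suggests little flattening. The wells add walls, but a typical nucleus would have 8 µm of spare width, so those walls should not squeeze it into a different shape. Confocal height is less certain than width because of axial blur and refractive index mismatch. Still, the nearly round dimensions are physically sensible, and the usual error from imaging aqueous samples with an oil objective exaggerates height, which would leave more room than calculated.

For the mould, the upper end of the distribution matters more than the mean. Nearly all nuclei are below 22 µm in both directions, leaving at least 3 µm of clearance in a 25 µm well. A rare oversized nucleus may not fit, but widening the wells to catch it would give ordinary ones more room to move or pair up.

Expect nuclei about 17 µm wide and 16 µm high, with nearly all under 22 µm, and order the mould at 25 µm wide and deep.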